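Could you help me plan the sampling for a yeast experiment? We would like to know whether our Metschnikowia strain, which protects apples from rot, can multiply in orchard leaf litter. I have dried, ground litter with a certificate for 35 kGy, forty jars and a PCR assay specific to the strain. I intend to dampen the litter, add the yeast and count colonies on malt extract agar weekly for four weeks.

Reserve some jars to receive no yeast. Your certificate records a dose, but dry litter may still harbor living microbes that rebound when dampened and grow on malt agar. They could inflate your counts while suppressing your yeast. I cannot say how likely this is in litter, so check directly.

1. Incubate dampened litter beforehand and plate it on several dates, allowing each plate at least seven days.
2. Should anything appear, autoclave all the jars of moist litter within a few days of inoculation and repeat the test.
3. Keep at least three yeast-free jars under the experimental conditions. Plate them at every sampling, especially week four, and record your detection limit.
4. Add washed yeast to the rest and measure recovery that day to obtain N0.
5. At each sampling, obtain the total count N, tally the colony types and run your PCR on several of each to estimate the fraction f that is your strain.
6. Report log2(fN/N0) net doublings, using counts per gram of dry litter.

With clean controls and matching PCR results, you can use the totals directly.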